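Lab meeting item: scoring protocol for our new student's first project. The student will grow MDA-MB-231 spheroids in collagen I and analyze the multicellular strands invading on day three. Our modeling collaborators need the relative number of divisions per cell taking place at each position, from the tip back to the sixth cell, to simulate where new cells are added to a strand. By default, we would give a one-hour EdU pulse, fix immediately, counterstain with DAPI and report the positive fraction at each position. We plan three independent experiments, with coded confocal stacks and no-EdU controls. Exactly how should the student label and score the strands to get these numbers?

The required quantity is divisions per cell per unit time, assigned to the position where division happens. A one-hour EdU pulse instead marks cells that are in S phase at fixation, so the first consideration is what becomes of those cells before they divide.

A labeled cell must finish S phase and pass through G2, which takes several hours to more than half a day. Meanwhile, the strand extends, cells enter from the spheroid, and MDA-MB-231 cells, which adhere loosely to one another, exchange places, including at the tip. A cell that replicates its DNA while leading may therefore divide in second or third position. The positive fraction also depends on how long S phase lasts, which need not be equal along the strand. Coded stacks and no-EdU controls handle scoring bias and background, but neither connects the site of replication to the site of division.

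Adding a chase would reveal where the daughters end up, after further movement. Phospho-histone H3 staining would locate mitosis more directly, but mitotic cells are scarce, and any position where confinement prolongs mitosis would be overcounted. Recording the divisions as they occur avoids both problems.

The student should therefore use cells expressing a fluorescent histone H2B and collect confocal stacks about every ten minutes for 12 to 24 hours centered on day three, with transmitted light to define the strands. In each frame, nuclei are ranked from the tip, one to six. Each division is assigned to the mother's rank in the last frame before anaphase, and ranks are then updated. For each position, the number of divisions is divided by the total cell-hours observed there, and the rates are normalized to the pooled rate. At roughly one division per 30 cell-hours, 50 events per position require about 60 strands followed for a day, spread across the three coded experiments. Comparing invasion with unimaged wells checks for phototoxicity.

The default EdU protocol risks placing new cells at the wrong positions in the model, so live division scoring should replace it.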